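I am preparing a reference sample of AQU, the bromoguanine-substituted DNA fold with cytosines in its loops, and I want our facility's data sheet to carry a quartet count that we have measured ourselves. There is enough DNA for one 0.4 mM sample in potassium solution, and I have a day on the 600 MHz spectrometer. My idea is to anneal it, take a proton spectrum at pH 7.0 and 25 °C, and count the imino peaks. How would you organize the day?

Spend most of it on a pH series. One outer quartet of AQU is capped by four loop cytosines, and at 25 °C its imino signal is absent from about pH 6.5 to 8. Your single spectrum would put three quartets on the data sheet of a four-quartet fold.

First, make one conformer dominate. Dissolve the DNA in 20 mM potassium phosphate and 30 mM KCl at pH 5.8, heat it to 90 °C, and cool it to 0 °C within minutes. Expect about four-fifths AQU, whereas slow cooling near neutrality gives only about a third.

Next, adjust the folded sample to about pH 7 and record a 1D spectrum at 25 °C. Add acid in small portions, recording at each step until you reach pH 4. The missing signal is still broad around pH 6, so keep going. Never reanneal along the way, since that would alter the conformer mixture.

Inspect the aromatic region each time. Existing H8 peaks may move or sharpen without any change of fold. A new set of peaks suggests refolding, in which case the acidic count cannot be applied to the neutral structure. If the fold and its share of the sample hold steady while the imino area rises, you are seeing protons that were hidden at pH 7.

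Acid can also bring out loop or tail iminos, so book follow-up time to confirm that the gain comes from a quartet. H1–H8 NOEs, assigned with residue-specific nitrogen-15 and carbon-13 labels, will do this.

Finally, integrate instead of counting peaks, because the four recovered iminos overlap. Take the spectrum with the fullest quartet signal, measure AQU's total Hoogsteen imino area A with other species excluded, and measure the area a of one resolved AQU proton. Enter A/(4a) on the data sheet, together with the pH at which you measured it.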